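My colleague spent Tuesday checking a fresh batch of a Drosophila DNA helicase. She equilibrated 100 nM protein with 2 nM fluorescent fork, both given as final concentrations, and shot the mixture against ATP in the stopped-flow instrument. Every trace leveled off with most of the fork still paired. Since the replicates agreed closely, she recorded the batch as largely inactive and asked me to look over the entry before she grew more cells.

The verdict on the batch is premature, because every shot used the same mixing order. A helicase that waits on DNA before meeting ATP can reproducibly deliver only about half the yield it gives when it meets ATP first. Replicates share that bias, and a new batch assayed the same way could too.

Before purifying again, she should split one aliquot. Half should sit with the fork for five minutes and be started with ATP. The rest should sit with ATP and magnesium for five minutes and be started with the fork. Temperature and final composition must match, with 2 mM ATP and 10 mM magnesium as reasonable choices. She should then compare both the fitted amplitudes and the rates.

A higher ATP-first plateau, absent with an ATPase-dead mutant, would show that her protocol understated the batch's activity. Matching plateaus would justify looking into inactive protein, reannealing and ATP exhaustion. The evidence for this behavior is limited to one yeast enzyme, so the fly protein may differ, but finding out takes an afternoon.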